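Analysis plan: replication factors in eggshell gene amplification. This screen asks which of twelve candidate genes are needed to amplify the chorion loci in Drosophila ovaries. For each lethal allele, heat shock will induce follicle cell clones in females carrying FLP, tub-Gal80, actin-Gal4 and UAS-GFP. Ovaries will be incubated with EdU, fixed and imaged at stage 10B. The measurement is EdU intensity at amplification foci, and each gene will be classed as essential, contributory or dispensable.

The natural first analysis would divide the EdU signal in green cells by that in their neighbours. Here it could demote an essential gene to contributory. Beginning at stage 6, Gal80 may fail to keep GFP off in non-mutant follicle cells, probably because actin-Gal4 becomes too strong. If a quarter of green cells are non-mutant, about a quarter of the effect disappears. Scoring before stage 6 would avoid this, but amplification foci appear later.

Genotyping. The principal safeguard will be ubiquitin-driven nuclear RFP on the wild-type homologous arm. Its loss, which does not depend on Gal4, will define candidate clones.

Handling. Mechanical injury can erase nuclear fluorescence and staining in apparently healthy patches. Ovarioles will therefore be parted gently with needles, and solutions exchanged around them during labelling. Only fixed tissue will be pipetted, using 1000 µl tips.

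Clone acceptance. Scorers will seek a twin spot away from polar and stalk cells, which are brighter anyway. Leftover marker or faded adjacent nurse cells will flag a patch as suspect. Condensed DNA with diffuse nuclear signal will exclude it. Because the sensitivity of these criteria is unknown, ovaries unable to form clones will undergo the same handling and scoring.

Background. The leak has been described only qualitatively, so we will measure it by stage in matched females lacking FLP, with identical temperature, staining and imaging. With green fractions L in controls and G in experimental chambers, the mutant fraction is approximately m = (G − L)/(1 − L). Contamination among green cells is f = 1 − m/G. This is only a guide, since it assumes equal leakage and that every mutant is green.

Classification. Genes will be classed from accepted RFP-negative clones. If normally amplifying cells appear under GFP scoring but vanish under RFP scoring at the same stage, we will attribute them to probable mislabelling. If they remain, we will consider perdurance or a partial requirement.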